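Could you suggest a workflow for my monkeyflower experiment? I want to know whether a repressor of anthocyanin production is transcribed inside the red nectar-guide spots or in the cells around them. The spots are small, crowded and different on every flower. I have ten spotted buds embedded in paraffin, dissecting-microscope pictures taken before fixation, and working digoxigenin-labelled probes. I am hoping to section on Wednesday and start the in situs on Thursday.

The usual route is to hybridize and then locate the spots from your fresh pictures. With crowded spots, shrinkage or a slightly oblique cut could put a signal on the wrong side of an edge. You may have a better reference in the blocks. In snapdragon, anthocyanin patterns can survive embedding and disappear only during dewaxing and later processing. That evidence is qualitative and may not extend to monkeyflower or your fixative, so test it on Wednesday.

1. Cut a trial ribbon through the nectar guide, mount it and dry it. Examine it unstained in brightfield, leaving the wax on. Look for red in the expected epidermis, no red between spots, and agreement between consecutive sections. Leave eosin out of any further embedding.
2. If spots are visible, photograph every experimental section before dewaxing. This matters most, because it records which of those very cells were red. Hold exposure and white balance constant, take wide and close views containing veins or distinctive cells, and note position and orientation.
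3. Review the images before Thursday's first solvent bath. Postpone the run if necessary, as you cannot recover the colour afterwards.
4. Dewax and hybridize normally, including a sense probe to check that residual colour is not being read as signal.
5. Photograph the same fields after development and register the pairs on anatomy, never on spots or signal.
6. Outline pigment and expression independently, then count epidermal cells between their edges across several flowers. Measure the mismatch at landmarks withheld from registration, and report smaller offsets as unresolved.

Compare with fresh tissue before claiming precision of a few cells, and remember that a spot can persist after expression has changed. If the trial shows blank or smeared tissue, use your original pictures, matching veins and cut edges, and accept a coarser answer.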